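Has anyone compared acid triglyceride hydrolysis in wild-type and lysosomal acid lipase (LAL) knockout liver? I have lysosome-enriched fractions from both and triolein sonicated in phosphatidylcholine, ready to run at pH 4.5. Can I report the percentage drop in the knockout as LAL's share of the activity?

That percentage could suggest that LAL contributes almost nothing. It works poorly without negatively charged phospholipid, while other liver acid lipases carry on, so knockouts can look fully active on your substrate.

Emulsify 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) instead. Run each fraction with vehicle and with 20 µM Lalistat 2, and take the difference as LAL. Evidence on how completely the loss gets hidden is limited, so try both emulsions side by side. Save plain phosphatidylcholine for investigating the other lipases.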